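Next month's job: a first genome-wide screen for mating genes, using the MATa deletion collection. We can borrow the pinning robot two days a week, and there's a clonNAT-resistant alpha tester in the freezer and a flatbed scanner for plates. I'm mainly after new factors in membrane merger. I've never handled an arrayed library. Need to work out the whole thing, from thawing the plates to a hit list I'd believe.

Screen with brief matings, then find fusion defects by microscopy. Merger mutants like prm1 are mild against wild type, so also use a prm1-deleted tester.

1. Thaw, pin onto YPD with G418 (200 µg/ml), and refreeze promptly. Practice on spare plates.
2. Array in quadruplicate at 1536 density, including wild-type, ste2, fus1 and prm1 controls.
3. Pin onto fresh tester lawns for about four hours at 30°C, piloting times first because overnight mating hides partial defects.
4. Pin onto G418 plus clonNAT (100 µg/ml), and G418 alone for growth.
5. Scan after one and two days, normalize with SGAtools, and repeat.
6. Retest reproducible hits quantitatively, then remake the best deletions in both mating types.
7. Using cytoplasmic GFP in one partner, look for unmixed pairs with cell wall removed and membranes touching. Colonies also require nuclear fusion and outgrowth, so some hits may pair and mix normally. Set those aside as likely defects after merger, staining nuclei to identify karyogamy mutants.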